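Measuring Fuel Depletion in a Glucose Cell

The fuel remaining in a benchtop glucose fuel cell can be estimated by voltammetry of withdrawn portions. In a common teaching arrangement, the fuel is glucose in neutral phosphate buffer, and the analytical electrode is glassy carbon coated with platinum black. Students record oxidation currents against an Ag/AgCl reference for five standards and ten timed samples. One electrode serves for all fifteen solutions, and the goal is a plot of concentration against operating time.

Treatment between readings should suit the metal on which the sugar reacts. If platinum merely supplies hydroxide to a nickel catalyst, positive holds can impair reuse, probably because oxidized nickel binds gluconate. About 60 s at −0.2 V is then a sensible starting treatment. The present coating consists only of platinum, which oxidizes glucose itself and becomes poisoned by strongly adsorbed intermediates. Conventional anodic regeneration is therefore the right choice.

First identify the oxide formation and reduction regions in plain buffer. After each reading, apply a short pulse in the oxide region, for example +1.0 V for about a second, to oxidize the adsorbates. Follow it with a step below the oxide reduction peak, staying short of hydrogen evolution, to expose fresh metal. Change the solution and measure after a fixed delay, since poisoning resumes on contact with glucose.

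Standards and unknowns must receive identical treatment. Remeasure the strongest standard midway and at the end. If its current has dropped, adjust the pulse duration and calibrate again before constructing the depletion curve.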